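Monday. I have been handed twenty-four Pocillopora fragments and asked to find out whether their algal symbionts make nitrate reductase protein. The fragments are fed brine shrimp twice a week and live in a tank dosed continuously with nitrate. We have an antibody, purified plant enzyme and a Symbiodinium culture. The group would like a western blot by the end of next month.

The usual approach would be to sample straight from the tank and use our nitrate-grown culture as the positive control, but both could come out blank while using nitrate. Steadily supplied Symbiodiniaceae can contain too little nitrate reductase (NR) to see. I need to starve them, restore nitrate and catch the rise within hours.

I'll establish the control first. After saving replete cells, I'll give three exponential cultures four days without nitrogen, take baselines, and divide each among 500 μM nitrate, 500 μM ammonium and no nitrogen. They'll sit under about 150 μmol photons per square metre per second until harvests at three and six hours. Darkness or stray ammonium would weaken the nitrate response. If our strain doesn't rise reproducibly from a low baseline, I'll adjust the timing.

Coral feeding must stop two weeks ahead. Then the fragments get 24 hours in nitrogen-depleted seawater, followed by 50 μM nitrate with the lights on. I'll sample at zero, three and six hours. The middle sample matters most, since I expect a weak band that fades by six. Freshly isolating the symbionts should strengthen it, provided I extract promptly, because NR disappears within hours without nitrate. Unenriched seawater can also produce a band, so I can't count on it as a negative.

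My readout will be the signal near 110 kDa over cytochrome f near 32 kDa, both corrected for background. Every gel gets plant NR and induced culture extract. No plant band means a blot problem. A plant band without an induced band sends me to induction, extraction or antibody recognition. With all controls working, blanks probably reflect scarce protein. I'll check identity by peptide competition.

Transcripts often don't follow the protein, so they can't verify induction, and claiming assimilation would take activity or isotope data. The coral evidence is thin and this dose far exceeds reef levels, so I'll try a few fragments first.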